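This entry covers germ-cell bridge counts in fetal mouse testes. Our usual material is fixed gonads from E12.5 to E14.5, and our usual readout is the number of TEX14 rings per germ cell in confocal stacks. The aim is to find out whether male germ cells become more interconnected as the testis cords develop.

Counting TEX14 alone could turn maturation into apparent growth. In ovaries, it labels about half of bridges at E12.5 and 90% at E14.5. This is not established for testes, so check each age.

1. Co-stain RacGAP, because it marks bridges before TEX14 accumulates.
2. With TEX14 hidden, count RacGAP rings joining two germ cells, since requiring both markers loses young bridges. Confirm positions in three dimensions to exclude remnants.
3. Report bridges per germ cell as abundance. Report the TEX14-positive fraction separately, including partial labeling, because it measures maturity.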